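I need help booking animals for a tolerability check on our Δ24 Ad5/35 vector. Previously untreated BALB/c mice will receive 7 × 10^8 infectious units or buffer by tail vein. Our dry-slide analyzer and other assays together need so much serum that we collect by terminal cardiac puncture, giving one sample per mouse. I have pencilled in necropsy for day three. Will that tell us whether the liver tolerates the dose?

Book two cohorts, each with buffer controls, and collect one at about 12 hours and the other at 48–72 hours. Compare ALT, AST and LDH with controls at each time. The early rise tracks capsid-associated Kupffer cell death and may vanish before your necropsy. Late injury is linked to viral gene expression in the liver and can be severe, so set humane endpoints beforehand. Neither cohort alone establishes safety. Some vectors show only the early rise in BALB/c mice, but laboratories disagree, so check yours with a small time course first.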